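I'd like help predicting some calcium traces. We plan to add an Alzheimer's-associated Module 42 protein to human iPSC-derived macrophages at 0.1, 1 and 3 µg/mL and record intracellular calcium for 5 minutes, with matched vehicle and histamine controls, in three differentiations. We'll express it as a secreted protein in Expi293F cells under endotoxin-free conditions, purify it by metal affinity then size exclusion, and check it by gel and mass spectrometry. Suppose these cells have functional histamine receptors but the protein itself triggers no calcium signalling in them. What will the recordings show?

Since the protein itself is inactive, any response would have to arrive with the preparation or the addition. Endotoxin is the obvious candidate with macrophages, but you are using mammalian cells under endotoxin-free conditions. Even allowing roughly 1 EU per mg, your top dose would deliver 0.003 EU/mL, or about 0.3 pg/mL. That is thousands of times below usual stimulating doses, and endotoxin is a poor trigger of immediate calcium transients anyway.

Small molecules could act faster, including ATP from the producer cells or imidazole and nickel from the column. However, affinity washing removes medium components, and size exclusion separates small solutes from the protein before you dilute it again. Your top dose is only about 60 nM for a 50 kDa protein, so even equimolar carryover would fall well below the micromolar or higher levels at which these typically act. Pipetting may cause a brief blip, but the matched vehicle will share it.

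You should see essentially flat traces at 0.1, 1 and 3 µg/mL, overlapping vehicle throughout the five minutes, with no dose dependence in any differentiation. Histamine should give a clear rise within seconds to tens of seconds, then decay towards baseline over a minute or a few.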